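When a score responds to two things, a difference in one is easily credited to the other. Psychologists meet this when they measure exploration by counting choices of the poorer of two options. After the rewards are swapped, the poorer option is the old favourite, so a group with stubborn habits scores highly without exploring more. The total conceals why each choice was made.

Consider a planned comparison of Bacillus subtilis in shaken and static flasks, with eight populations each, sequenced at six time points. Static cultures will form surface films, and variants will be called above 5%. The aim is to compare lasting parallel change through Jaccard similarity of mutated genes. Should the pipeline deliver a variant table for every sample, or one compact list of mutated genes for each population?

A merged list also adds together events of different origins, and wherever groups differ in that mixture, their totals mislead. Lasting mutations correspond to exploratory choices, and passing variants to habitual ones, although these depress the score. Private transients enlarge the union of two gene sets while leaving the intersection alone. If lineages flicker in and out of the films, static cultures will appear less parallel even when their enduring changes repeat equally well.

Take the per-sample tables. Mutations detected just once can account for a treatment difference, and only those tables identify them. They can exceed 5%, and subtracting chance overlap barely changes the score. Count detections before collapsing to genes, or two unrelated transients in one gene will imitate persistence. Calculate the difference in mean similarity with all mutations and with those detected at least twice, testing each by permuting population labels. Report both, and draw conclusions about lasting change from the persistent sets.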